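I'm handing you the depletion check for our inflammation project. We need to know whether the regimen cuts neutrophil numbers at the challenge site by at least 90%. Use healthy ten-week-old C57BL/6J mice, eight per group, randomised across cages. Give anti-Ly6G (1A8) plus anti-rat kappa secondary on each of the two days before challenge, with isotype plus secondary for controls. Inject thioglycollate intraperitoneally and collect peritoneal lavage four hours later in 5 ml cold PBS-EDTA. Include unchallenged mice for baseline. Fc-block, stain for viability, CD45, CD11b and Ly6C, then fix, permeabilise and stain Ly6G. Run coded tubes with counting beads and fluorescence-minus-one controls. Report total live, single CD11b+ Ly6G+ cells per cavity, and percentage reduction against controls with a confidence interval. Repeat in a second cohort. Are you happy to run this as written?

The misleading result we should worry about is an apparent 95% reduction while the cavity still holds plenty of neutrophils. Injected 1A8 occupies surface Ly6G, so surviving cells can escape a surface stain. Isotype-treated mice have no such coating, and fluorescence-minus-one tubes only define background, so both would look perfectly normal.

Here, though, we stain Ly6G after fixation and permeabilisation. That opens up antigen inside the cell, which the injected antibody has largely been unable to reach. Survivors may be dimmer than control neutrophils, but they should still separate from negative cells. We also record CD11b, Ly6C and scatter, so a substantial hidden population would remain visible as CD11b-positive, Ly6C-intermediate granular cells in the same files. Inflammatory monocytes are generally brighter for Ly6C, while eosinophils scatter more strongly and resident macrophages are largely Ly6C-negative.

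Could the secondary interfere? Anti-rat kappa left on coated cells might capture some rat staining antibodies. However, lavage and washing greatly dilute the free reagent, and any capture would tend to add fluorescence to survivors. That is an unlikely route to falsely successful depletion.

Next we have marrow replacement. Thioglycollate can recruit newly released neutrophils even when resting blood looks well depleted. Because we sample the challenged cavity during the early influx, those arrivals are part of what we count. The answer applies to four hours after challenge, which is the endpoint we have chosen.

Finally, percentages could mislead if other populations shift, but beads and a fixed lavage volume give us absolute counts. Losses during recovery and permeabilisation should be broadly similar between groups, and unchallenged mice show whether recruitment worked. The confidence interval tells us whether the reduction clears 90% or merely lies near it.

I am happy to run this as written. I am fairly confident that the main risk, overlooking antibody-coated survivors, is adequately handled by the staining order and existing panel. Whether the regimen actually reaches 90% remains for the experiment to show.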